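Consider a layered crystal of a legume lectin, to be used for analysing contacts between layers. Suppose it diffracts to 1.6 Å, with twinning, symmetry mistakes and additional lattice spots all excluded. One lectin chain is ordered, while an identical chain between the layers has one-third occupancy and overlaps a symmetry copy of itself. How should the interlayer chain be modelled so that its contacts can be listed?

Build in a clash-free tripled cell containing three ordered chains and one interlayer chain, all fully occupied. Diffraction averages over cells, superimposing the weak alternatives. Tripling a maps measured reflections to (3h, k, l), which alone reproduce that average. Separation therefore requires the other two-thirds. Give them free-R flags too, and REFMAC5 calculates them from the model, adding no experimental information. Will mistakes still show? My best guess is that many will. Validate extensively, collapse to the measured cell at occupancy 0.33, refine, and list contacts only after checking R-free and difference density there.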